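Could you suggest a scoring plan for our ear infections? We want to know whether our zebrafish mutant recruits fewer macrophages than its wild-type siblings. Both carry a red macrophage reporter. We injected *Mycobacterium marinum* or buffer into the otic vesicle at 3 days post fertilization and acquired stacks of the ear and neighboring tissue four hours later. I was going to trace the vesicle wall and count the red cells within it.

Counting within the vesicle wall is the usual approach, and it falls short when responding macrophages gather outside the ear, as they do at 4 days post fertilization. You injected at 3 days, when they enter readily enough for a four-hour interior count to reveal recruitment defects. Go ahead as you intended.

1. Code the files so that the scorer cannot tell genotype or injection type.
2. Trace the wall through each stack and count every macrophage inside once, using a consistent rule for cells touching the boundary.
3. For each genotype, subtract the mean buffer count from the mean infected count. This allows for resident cells and those attracted by the puncture.
4. Compare the two net responses and report their difference with a confidence interval, treating each larva as one observation.

If the mutant's response is lower, compare total macrophage numbers next, since it may simply have fewer cells available. Any claim that the defect is specific to infection would also need other stimuli, such as leukotriene B4 and tail fin amputation.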